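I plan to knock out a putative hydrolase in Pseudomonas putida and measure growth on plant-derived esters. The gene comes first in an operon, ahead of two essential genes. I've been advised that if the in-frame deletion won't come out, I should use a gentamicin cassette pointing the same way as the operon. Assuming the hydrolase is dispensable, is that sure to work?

No, but it is the first thing to try. In P. aeruginosa PAK, the dispensable gene lbcA, which also precedes essential genes, resists in-frame deletion and accepts an aacC1 cassette only in the operon's direction. That comes from uncounted bench experience at one locus, so in P. putida treat it as a possibility to plan for. A failed deletion would not show that your hydrolase is essential.

Make both constructs now in a sacB vector, giving the cassette flanks of about 0.5 kb. Isolate integrants, resolve them side by side on LB agar with 10% sucrose and no gentamicin, and test about 50 segregants of each by PCR. If you get the in-frame mutant, check expression of the two downstream genes and use it.

Otherwise, go after the cassette replacement. Adding gentamicin to the sucrose plates at that stage is sensible, though untested. Confirm that the vector marker is gone, verify the replacement by colony PCR, and run your ester growth curves alongside a strain complemented with the hydrolase gene alone.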